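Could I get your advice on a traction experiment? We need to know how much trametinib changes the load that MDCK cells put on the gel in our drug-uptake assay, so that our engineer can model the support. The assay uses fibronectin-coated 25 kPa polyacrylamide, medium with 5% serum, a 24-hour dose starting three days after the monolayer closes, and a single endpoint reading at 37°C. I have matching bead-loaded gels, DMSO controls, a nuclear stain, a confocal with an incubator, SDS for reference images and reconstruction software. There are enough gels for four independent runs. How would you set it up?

My main concern is whether the beads will move far enough to measure. Three days after closure, MDCK cells are usually crowded and fairly quiet, with tractions perhaps in the tens of pascals. A stress of 50 Pa over a 20 μm patch moves a 25 kPa gel by roughly 40 nm. Tracking error and residual drift after SDS could easily be 20 to 50 nm, and trametinib may reduce the signal further. My estimate could be off severalfold, but the software will turn noise into plausible stresses, so both groups could look alike even if the drug halved the load.

Softer gels or younger monolayers would give more movement, but stiffness and crowding both affect contractility and ERK signalling, so your engineer would get numbers for a different system. Changes in cell number worry me less, because load per area is what the support feels and the nuclear stain will reveal them. A single endpoint is also adequate, since it matches the uptake reading.

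Keep the assay's gels, serum and timing, but before committing the four runs, take one DMSO gel, one treated gel and one cell-free gel through the whole procedure. Image surface bead stacks at 37°C, with the highest-aperture objective that reaches them, before and after SDS, and analyse all three identically. If both cell-bearing gels show displacements at least three times those of the blank, complete the runs and report the difference in root-mean-square traction, with run as the replicate. If only one does, complete them but report a minimum change. If neither does, save the remaining gels and have the engineer model the detection limit as an upper bound on the load at that spatial scale, with the drug's effect stated as unresolved.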